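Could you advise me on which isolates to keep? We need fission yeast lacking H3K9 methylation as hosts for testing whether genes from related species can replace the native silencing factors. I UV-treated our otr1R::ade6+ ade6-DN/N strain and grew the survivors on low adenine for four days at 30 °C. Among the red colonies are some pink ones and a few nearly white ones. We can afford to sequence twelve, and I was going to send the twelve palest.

Red pigment accumulates when the reporter is silenced, but the shade left after silencing fails depends on the endogenous ade6 allele. Cells lacking Clr4 have no H3K9 methylation. They look almost white with ade6-m210, yet distinctly pink with your deletion allele. Your palest twelve could therefore be chaperone, transcription or pigment-defective isolates that still have heterochromatin.

I would proceed this way.

1. Plate the parent and an ade6-DN/N clr4∆ reporter strain under your conditions. Results from other labs are mixed, so check the shade yourself.
2. Pick the pinks that match clr4∆, and restreak them beside it. This choice matters most.
3. Put aside isolates that are markedly slow or temperature-sensitive on rich medium. Ignore vigor without adenine, which favors chaperone mutants.
4. Measure tlh or cenH RNA by RT-qPCR. A strong rise separates the hosts you want from RNAi mutants, which are also pink.
5. Run H3K9me2 ChIP at dg and tlh, relative to act1.

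Color only enriches for your hosts, so spend the sequencing budget on isolates that fall to background at both sites.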